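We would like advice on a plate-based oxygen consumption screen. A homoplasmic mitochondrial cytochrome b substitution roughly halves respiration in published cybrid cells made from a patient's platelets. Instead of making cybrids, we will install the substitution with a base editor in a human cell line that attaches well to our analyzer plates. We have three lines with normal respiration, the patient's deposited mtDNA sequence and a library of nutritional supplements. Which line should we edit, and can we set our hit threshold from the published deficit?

Choose the line by its mitochondrial haplotype, and leave the threshold open for now. The cybrids received the patient's entire mtDNA, while your editor will copy just one change. Any partner variant needed for the deficit could be missing, and normal respiration before editing cannot reveal that. Flies show how complete this dependence can be: CoI T300I is temperature-lethal alongside the otherwise harmless CoIII leucine 109, and essentially normal alongside proline.

Sequence the full mtDNA coding region of your three cultures and align each with the patient's. Take the closest match that includes any known required variant. If none is close, obtain cells from the patient's maternal lineage, or transfer matching mitochondria into your preferred line after removing its own mtDNA.

After editing, verify homoplasmy, the background variants and the absence of unwanted edits. Run a pilot plate against unedited clones with the same nucleus and mtDNA, and set the threshold from that difference.

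Your allele may have no such partner. If the deficit is missing, test for one by comparing the edit on both haplotypes in a single nuclear background.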